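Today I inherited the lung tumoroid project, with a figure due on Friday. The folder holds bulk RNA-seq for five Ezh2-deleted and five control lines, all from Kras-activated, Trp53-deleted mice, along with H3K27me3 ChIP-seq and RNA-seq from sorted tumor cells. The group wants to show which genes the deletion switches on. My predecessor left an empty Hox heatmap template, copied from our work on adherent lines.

The template's origin matters most. In this model, adherent cells derepress Hox genes after Ezh2 deletion, whereas tumoroids and tumors leave them unexpressed. Most H3K27me3 peaks disappear from null tumoroids, but the survivors sit largely at promoters, including those of Hox and other master regulators. A row-scaled heatmap could turn a few stray reads into apparent induction.

I'll therefore pull unfiltered Hox counts first and label silent genes accordingly, without fold changes. For proof of deletion, I need the EZH2 and bulk H3K27me3 blots.

The main panel should probably feature lung-lineage genes such as Foxp2. I'll run the genotype comparison once for tumoroids and once for sorted cells, keeping genes with log fold change above 0.5 and FDR below 0.05 in both. Of those, I'll plot the ones whose tumoroid peaks are gone or at least halved. A Hox track beside them will show whether the mark persists in our lines.

I won't credit EZH1 for any persistence in the legend, since that explanation remains unproven.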